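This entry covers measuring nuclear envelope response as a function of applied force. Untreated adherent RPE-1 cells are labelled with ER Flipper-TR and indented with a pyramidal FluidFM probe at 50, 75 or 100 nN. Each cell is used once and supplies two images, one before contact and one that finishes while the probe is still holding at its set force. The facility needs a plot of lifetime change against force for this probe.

Ordinary baseline subtraction is correct here. Pyramids complicate images taken after withdrawal, when apparent renewed stress can raise lifetime beyond its indented value. Both of these images are complete before the tip moves out, so that event cannot affect them.

1. Approach at 1 µm/s and begin the second image after a fixed delay, so that creep contributes comparably in every cell.

2. Mark any puncture in the force trace. Pyramids commonly penetrate at 50–100 nN, and lifetime may give no sign of it.

3. Mask the envelope apart from the ER and contact site, because these regions carry different loads.

4. Apply a two-exponential reconvolution with the short component fixed within each image. Keep the long component, which serves as the tension readout.

5. Subtract each cell's baseline from its indented value, which removes differences in resting lifetime. Untouched cells imaged twice will show any drift.

6. Plot those differences against force, showing individual cells. State the probe shape in the legend, since geometry determines how the load spreads.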